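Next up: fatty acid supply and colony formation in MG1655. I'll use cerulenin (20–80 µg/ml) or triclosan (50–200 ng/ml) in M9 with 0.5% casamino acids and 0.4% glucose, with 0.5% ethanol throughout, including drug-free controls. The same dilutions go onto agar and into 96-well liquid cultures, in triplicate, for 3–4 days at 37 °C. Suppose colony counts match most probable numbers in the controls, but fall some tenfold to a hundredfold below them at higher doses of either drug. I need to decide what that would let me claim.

Both methods estimate how many cells can found a growing population. Their agreement in the controls shows that dilution, spreading and ethanol do not themselves create a gap. Most probable numbers can be uncertain by severalfold, but that would not explain a consistent, dose-dependent difference of ten to a hundredfold.

Drug exposure is what those controls cannot equalise. Triclosan can adsorb to plastic wells, cerulenin decays, and near the inhibitory threshold a twofold difference could move counts greatly. To explain this result, however, both drugs must be weaker in liquid. Cerulenin decays in both formats, while warm pouring, binding to agar and traces of fatty acid in agar would tend to favour colonies. Agreement between chemically different inhibitors of different enzymes, FabB/FabF and FabI, therefore makes an exposure artefact less likely, although it does not exclude one.

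The result would support the claim that, at matched nominal doses, inhibiting fatty acid synthesis impairs MG1655 colony formation more than growth in liquid, so plates miss roughly 90 to 99% of the cells recoverable in wells. Fatty acid supply limiting colony formation is the reasonable interpretation. Claiming that the effect is peculiar to this pathway would additionally require an unrelated inhibitor that slows growth comparably without opening the same gap.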